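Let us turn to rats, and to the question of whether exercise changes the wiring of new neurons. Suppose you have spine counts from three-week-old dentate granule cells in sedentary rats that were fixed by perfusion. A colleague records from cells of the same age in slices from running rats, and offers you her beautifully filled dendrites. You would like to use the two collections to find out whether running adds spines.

What you need first is a set of sedentary cells prepared her way. In mice, immature granule cells that are patched, filled and fixed in slices can show nearly half their spine density missing relative to perfused tissue. You may have learned that slicing adds spines in CA1, but those are different neurons, and unpatched ones. Nor does brightness protect you, since dye cannot label a spine that has retracted, if retraction is indeed the cause.

Follow the arithmetic. The working estimate is filled density equals perfused density times 0.56. If running raised density by half, her runners would read 1.5 times 0.56, or 0.84 of your controls. You would conclude that running removes spines.

So divide runners by sedentary controls within each preparation, compare those ratios, and never pool the densities. The mouse factor is tentative and has not been established in rats. Measure yours by dividing mean filled density by mean perfused density in sedentary animals, matching cell age and dendritic layer and standardizing slice timing, filling and fixation.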